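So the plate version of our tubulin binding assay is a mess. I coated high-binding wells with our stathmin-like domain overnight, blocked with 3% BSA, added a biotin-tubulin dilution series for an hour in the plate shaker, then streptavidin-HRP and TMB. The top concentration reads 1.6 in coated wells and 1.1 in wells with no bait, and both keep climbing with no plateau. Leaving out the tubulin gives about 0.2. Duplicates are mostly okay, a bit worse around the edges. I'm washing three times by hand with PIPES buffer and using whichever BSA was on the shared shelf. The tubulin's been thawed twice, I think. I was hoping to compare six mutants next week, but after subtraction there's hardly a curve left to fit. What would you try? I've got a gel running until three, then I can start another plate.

Most of your signal is tubulin sticking to the wells, probably because it has aggregated after two thaws and an hour of shaking. At three, I'd run a small troubleshooting plate, using any wells you already have coated or coating for two hours at room temperature.

1. Thaw fresh tubulin and spin it cold, ideally at 100,000 g for 10 minutes. Try threefold dilutions from 1 µM, with one series of old tubulin for comparison.
2. Compare your BSA with 1% biotin-free casein, blocking for an hour. Avoid milk, which contains biotin.
3. Dilute the tubulin in BRB80 with 0.1 mM GTP, 0.05% Tween-20 and the matching blocker. Bind for 30 minutes at room temperature, sealed and unshaken.
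4. Wash five times quickly with buffer containing 0.05% Tween-20.
5. Skip the outer wells and pair every condition with no-bait wells.

Aim for background near 0.2 to 0.3, then check that excess soluble domain competes away the signal. If the background falls but little binding remains, adsorption may be masking your small bait, so capture it through a tag.

Hold off on the mutants until wild type plateaus. If it won't, use a bead pull-down and measure tubulin depletion from the supernatant, which avoids losing weak binders during washes.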